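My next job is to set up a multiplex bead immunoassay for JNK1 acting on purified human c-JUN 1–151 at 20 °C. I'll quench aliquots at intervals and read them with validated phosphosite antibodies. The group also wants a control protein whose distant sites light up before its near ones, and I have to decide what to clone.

Most people would start by deleting residues to pull the threonines toward the docking motif. That won't hurry them, since local sequence largely fixes the downstream order, whichever instrument reads it. I'll instead interchange the serine and threonine segments with their flanks, avoiding the strongly suppressed upstream side. Experience varies across labs, so I'll run original and rearranged proteins through full time courses, rechecking antibody recognition. If the near position still wins, I'll tune spacing, and if it's ambiguous, I'll vary both features. If the relocated serines win, that protein becomes my control.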